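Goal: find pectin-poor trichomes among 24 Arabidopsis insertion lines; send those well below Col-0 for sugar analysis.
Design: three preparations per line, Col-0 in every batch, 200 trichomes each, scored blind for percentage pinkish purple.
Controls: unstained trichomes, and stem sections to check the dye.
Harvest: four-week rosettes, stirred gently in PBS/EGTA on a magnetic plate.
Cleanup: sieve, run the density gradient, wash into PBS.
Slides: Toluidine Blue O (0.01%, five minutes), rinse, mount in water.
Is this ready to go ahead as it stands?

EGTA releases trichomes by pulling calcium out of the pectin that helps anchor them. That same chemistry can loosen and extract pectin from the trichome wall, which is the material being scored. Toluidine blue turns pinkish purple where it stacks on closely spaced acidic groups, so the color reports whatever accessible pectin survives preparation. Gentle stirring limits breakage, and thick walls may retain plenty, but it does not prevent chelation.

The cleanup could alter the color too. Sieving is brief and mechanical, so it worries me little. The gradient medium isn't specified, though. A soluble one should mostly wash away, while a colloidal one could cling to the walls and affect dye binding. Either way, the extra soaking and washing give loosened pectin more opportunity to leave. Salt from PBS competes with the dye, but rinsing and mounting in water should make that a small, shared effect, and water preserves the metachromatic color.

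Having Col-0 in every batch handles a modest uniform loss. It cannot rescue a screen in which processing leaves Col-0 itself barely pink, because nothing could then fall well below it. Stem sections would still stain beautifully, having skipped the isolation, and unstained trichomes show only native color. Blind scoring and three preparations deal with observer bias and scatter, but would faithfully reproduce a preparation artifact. Is loss the only way for Col-0 to end up pale, though? The dye also has to reach the pectin, and it gets just five minutes to enter whole, cuticle-covered cells that were handled so as to avoid damage. At a single time point, slow entry and extraction would look alike. Leaving the dye on longer would separate them, because waiting cannot restore pectin that has gone.

Which matters more is beyond what I can deduce. As a matter of observation, trichomes stirred off in chelator can stay mostly faint or clear at five minutes and still color well by an hour. That rests on limited, qualitative evidence and does not exclude some pectin loss. An intact wall slowing the dye remains only a possible cause.

The protocol is not ready until the staining time has been set. I would stain aliquots of fully processed Col-0 in 0.01% dye, in the dark, for 5, 30, 60 and 120 minutes. Then I would screen all the lines at a time when most Col-0 trichomes are pinkish purple and the percentage has leveled off, budgeting for at least an hour.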